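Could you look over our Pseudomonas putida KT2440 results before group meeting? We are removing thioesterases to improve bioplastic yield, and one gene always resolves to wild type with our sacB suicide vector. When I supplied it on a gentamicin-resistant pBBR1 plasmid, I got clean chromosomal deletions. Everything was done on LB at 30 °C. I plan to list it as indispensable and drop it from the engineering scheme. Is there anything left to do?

Keep it in the scheme until you have tried evicting that plasmid. A mutant can grow well yet be missed because it seldom forms, gets outcompeted or fares badly on sucrose. Your results can't distinguish that from lethality.

Because your spare copy is on a plasmid, exchange it using the same replicon.

1. Check that the plasmid carries the deleted strain's only intact copy.
2. Electroporate equal amounts of kanamycin-resistant pBBR1, either empty or carrying the gene, into separate aliquots.
3. Select on LB at 30 °C with just kanamycin. Wait for small colonies, and restreak both sets equally so the plasmids segregate.
4. Find gentamicin-sensitive clones, and verify putative nulls by PCR and Southern blot.
5. Compare confirmed exchanges per microgram, allowing for the fraction screened.

If the empty plasmid does about as well, you have your knockout. Cure it, measure growth and complement any defect. If only the control displaces the resident, essentiality on LB is well supported. Sequence very rare nulls for suppressors, and turn to regulated depletion if neither plasmid displaces it.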